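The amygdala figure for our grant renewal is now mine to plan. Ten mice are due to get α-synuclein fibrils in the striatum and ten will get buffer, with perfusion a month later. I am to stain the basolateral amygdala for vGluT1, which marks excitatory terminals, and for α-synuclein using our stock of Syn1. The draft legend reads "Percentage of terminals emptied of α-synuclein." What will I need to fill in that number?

I can't get "emptied" from Syn1 alone. In this model and region, it labels about a quarter of vGluT1 terminals, whereas Syn9027, which binds a different stretch of the protein, labels about three quarters. Both lose roughly a third of their mean intensity, and terminal density holds steady. The reason for the split hasn't been pinned down, so I shouldn't just pick a favourite.

I'll stain neighbouring sections in a single batch, one antibody on each, with knockout tissue as a negative control. Using only vGluT1, I'll count terminal density and outline 20 terminals per image, then read their background-subtracted α-synuclein signal. Each antibody's cutoff stays fixed between groups. After averaging within mice, percent loss is 100 × (1 − fibril mean / buffer mean).

Next I'll scale every terminal to its antibody's buffer mean and try several matching cutoffs above background. If the gap disappears, scoring produced it, and I'll emphasize intensity.

The figure will show intensity and positive fraction for both antibodies, and I'm changing the legend to "α-Synuclein staining in vGluT1 terminals."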